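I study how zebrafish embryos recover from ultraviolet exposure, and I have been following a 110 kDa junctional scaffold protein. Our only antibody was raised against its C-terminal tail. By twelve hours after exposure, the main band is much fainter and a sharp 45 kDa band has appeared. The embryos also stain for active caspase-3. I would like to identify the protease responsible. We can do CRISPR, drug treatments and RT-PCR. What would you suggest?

Most people would start with a panel of protease inhibitors, but that assumes the 45 kDa species was cut from the larger one. In mouse fibroblasts, DNA damage can induce FRNK, a short protein from an internal promoter in the FAK gene, while full-length FAK declines separately. The blot looks like yours, even down to the accompanying caspase activation. I don't know whether your gene behaves this way, so I would check in this order.

1. Map the epitope and search transcript annotations for internal start sites. Use 5′ RACE on exposed embryos if annotation is sparse, since resting tissue may barely express the transcript. Pick a sampling time from your time course.
2. Put your main effort into embryos that cannot make the long protein. Disrupt an exon upstream of any candidate internal promoter, confirm that no full-length protein remains, including maternal protein, and expose them. If the band appears, it is not a fragment of that protein. A whole-gene deletion would remove both possible sources and settle nothing.
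3. Expose wild-type embryos with QVD-OPh, checking that caspase activity is blocked. Independent synthesis should continue.
4. Inhibit transcription or translation during the stress. The cell culture doses are 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide, so titrate for embryos. Either can alter apoptosis, making band loss inconclusive alone.
5. Run RT-PCR across the candidate's unique exon, a long-form-only region and a common region. Selective induction raises the first and third only.
6. Delete the short transcript's specific noncoding region. That should remove the band and preserve the long protein.

If these point to synthesis, study the parent's decline separately, ideally with an N-terminal antibody. If the band needs the parent, begin your protease search. Meanwhile, call it a 45 kDa C-terminal immunoreactive band.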